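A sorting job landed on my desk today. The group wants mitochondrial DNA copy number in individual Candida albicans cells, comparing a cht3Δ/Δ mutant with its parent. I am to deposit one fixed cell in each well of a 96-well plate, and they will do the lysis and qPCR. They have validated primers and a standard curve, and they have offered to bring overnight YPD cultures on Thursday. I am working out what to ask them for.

I must ask them to grow both strains on Winge agar and bring cells taken straight off the plates. Without Cht3, cells grown in YPD broth stay connected, whereas on this poor agar at 30°C they appear to separate normally. The sorter could drop a chain of five into a well as one event, and qPCR would report about five times the copy number. Tight gates alone might select atypical mutant cells, and I can't count on sonication to break septa.

Here is the schedule I will send.

1. On Monday, pour plates containing 0.3% yeast extract, 0.2% glucose and 2% agar (w/v).
2. On Tuesday at 6 pm, streak both strains and leave them at 30°C for 24 hours.
3. On Wednesday at 6 pm, restreak onto fresh plates for 14 hours at 30°C. Also start the mutant in YPD broth as a clustering control.
4. On Thursday at 8 am, collect the plate growth, wash it and resuspend it in PBS, then fix both strains identically. There must be no recovery in broth. Liquid Winge is no substitute, as it is also used to induce filaments.

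The basis for this is a qualitative observation, so I'll score a few hundred particles from each sample and divide cell bodies by particles. I want the plate-grown strains to agree, showing mostly lone cells and budding pairs. At the sorter I'll gate on area against width, in forward scatter and then side scatter, and check that the singlet fractions are alike. If clusters persist, I'll postpone the sort and discuss a microscopy measurement.

I should warn them that a normal-looking mutant doesn't mean the deletion failed, as the broth control should show. Their copy numbers will need the medium and growth phase recorded beside them.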